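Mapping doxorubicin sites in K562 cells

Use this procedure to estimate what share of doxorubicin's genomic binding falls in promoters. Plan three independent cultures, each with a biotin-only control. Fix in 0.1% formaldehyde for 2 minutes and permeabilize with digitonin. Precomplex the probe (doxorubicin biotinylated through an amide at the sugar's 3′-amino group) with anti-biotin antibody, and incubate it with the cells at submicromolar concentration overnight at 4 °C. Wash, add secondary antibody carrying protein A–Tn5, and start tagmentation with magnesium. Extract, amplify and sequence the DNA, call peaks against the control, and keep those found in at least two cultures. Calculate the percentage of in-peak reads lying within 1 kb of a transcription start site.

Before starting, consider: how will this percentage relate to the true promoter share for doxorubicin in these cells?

The percentage will not be a reliable estimate for doxorubicin, and it will probably be too high. It describes where a modified, antibody-bound probe directs tagmentation.

A tag can be harmless if it sits away from the binding surface, but this one does not. Doxorubicin's rings intercalate while its amino sugar lies in the minor groove, where the positively charged 3′-amine contributes to affinity and sequence preference. Making an amide removes that charge and adds bulk, so binding should weaken considerably. Precomplexing also attaches a roughly 150 kDa antibody, which restricts access to compact chromatin that the free drug can enter.

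Whatever probe survives washing is therefore likely to favor exposed DNA. Tn5 has the same preference, and active promoters are among the most exposed sites. Counting only reads in peaks also discards the diffuse binding expected of an intercalator, which could account for most of the drug.

The biotin-only control captures background from the antibodies and Tn5, but cannot restore binding that the probe has lost. Three cultures will simply reproduce the same bias.

Before sequencing, compare the DNA binding of the probe and free drug, and test whether excess doxorubicin competes away the signal. A better design would treat live cells with a minimally tagged analogue that retains the basic amine, with an accessibility map for comparison. Report the present measurement only as the promoter share of probe-associated peak reads.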